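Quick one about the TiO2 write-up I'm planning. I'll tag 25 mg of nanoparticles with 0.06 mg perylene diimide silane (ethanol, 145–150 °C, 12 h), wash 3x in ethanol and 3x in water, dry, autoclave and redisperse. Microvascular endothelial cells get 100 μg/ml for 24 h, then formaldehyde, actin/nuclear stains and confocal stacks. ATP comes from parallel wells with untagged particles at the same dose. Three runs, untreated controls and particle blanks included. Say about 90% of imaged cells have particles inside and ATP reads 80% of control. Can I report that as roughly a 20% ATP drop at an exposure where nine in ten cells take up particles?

If this sentence turned out wrong despite clean controls, I'd look first at the join between the two measurements, since uptake comes from tagged particles and ATP from untagged ones. Could the dye change how cells respond? The loading is at most 0.24% by mass. Assuming roughly 50 m²/g, I get a few molecules per hundred square nanometres, leaving most of the surface unchanged. Any small metabolic effect of the dye also stays out of the ATP wells, so it would have to substantially change uptake to matter.

Heating, drying and autoclaving seem likelier to make a difference, by altering agglomeration and delivery, and no listed control would show that. But 100 μg/ml in a few millimetres of medium supplies roughly 30 μg/cm², or hundreds of picograms per cell. That is potentially thousands of small agglomerates per cell, with 24 hours to settle and enter. Even a severalfold delivery difference would probably change the load per cell much more than the fraction containing any particles. Confocal stacks with actin staining should adequately distinguish internal particles from those sitting on top.

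I'd also consider whether titania lowers the ATP signal by binding ATP or scattering light, which a blank without ATP would miss. It would need to remove nearly a fifth of the signal to explain the result. Phosphate and any protein in the medium will already occupy much of the surface, and titania absorbs little visible light, so I think that is unlikely. An ATP spike would settle it cheaply.

So yes, I'd report it, with the particle forms stated: "Exposure to 100 μg/ml TiO2 for 24 h lowered ATP per well by about 20%; in parallel cultures given fluorescently tagged particles at the same dose, about 90% of cells contained particles."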